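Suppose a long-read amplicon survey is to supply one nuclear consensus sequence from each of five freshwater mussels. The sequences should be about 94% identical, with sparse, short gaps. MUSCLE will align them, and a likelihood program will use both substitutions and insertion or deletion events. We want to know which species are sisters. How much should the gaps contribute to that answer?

Evolution on a tree T produces a true alignment A. Sequencing returns only the ungapped sequences S, from which software constructs an estimate Â. The data therefore arise as T → A → S → Â.

An indel model treats Â as though it were A. Its useful gain is consequently

G = P(correct tree | Â, indel model) − P(correct tree | Â, gaps as missing).

A gain calculated on A omits the final arrow. For ClustalW and dnamlε on small simulated trees near 94% identity, that gain is positive, yet alignment error brings G to zero or just below. The errors possibly act by crowding unrelated bases into common columns.

Since MUSCLE could share this weakness, we estimate G by reproducing every arrow. Simulate a few hundred families with the mussels' expected length, divergence, gap sizes and tree shape. Erase the gaps, realign with MUSCLE, and apply both methods. The difference between their fractions of correct trees estimates G.

For the mussels, we treat gaps as missing unless G is positive by more than sampling error.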